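# Comparing food emulsions over repeated friction sweeps

In thickened food emulsions swept repeatedly in a soft contact, friction can fall with each sweep on one loading, proportionally more in reduced-fat than in full-fat products. Discarding the first sweep as running-in can then nearly erase a full-fat product's lubrication advantage, and pooling sweeps dilutes it.

One possible explanation is that full-fat droplets form an oil film immediately, whereas heavily stabilized emulsions must first break down. Alternatively, protein or polysaccharide may gradually build a lubricating surface layer that cleaning removes. Either way, consecutive measurements on one loading have different histories and are not independent replicates.

The pattern holds for one family of sunflower-protein mayonnaises, whose reduced-fat base contains starch, xanthan and milk powder, in a glass-on-PDMS contact swept to 1000 mm/s without saliva. It shouldn't be assumed with other stabilizers or with saliva. Above about 500 mm/s, friction in later sweeps can plunge or climb sharply. With any similar emulsion, save and inspect every sweep, since this costs almost nothing.

The following settings are a workable recipe rather than a proven optimum.

1. Prepare three batches per product and measure four fresh loadings per batch. Use a glass ball on three PDMS pins, with new pins for each batch.
2. Load 1 g at 37 °C and 1 N.
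3. Rest for 5 min, then raise the speed logarithmically from 10⁻⁶ to 10³ mm/s. Repeat the rest and sweep twice without replacing the sample.
4. Between loadings, clean the holder and pins with water and ethanol, and dry them.
5. At each speed, average only same-numbered sweeps across loadings. Compare products separately for each sweep, including the first. Do not assume that the first best represents the mouth.

Before dropping or pooling sweeps, plot friction for your two most different products by sweep number and loading order. Look for changes in their gap or ranking. A drop confined to new pins suggests conditioning. One that returns with every loading argues against permanent wear, but does not distinguish sample breakdown from a removable film.

Discarding running-in is right for a stable single-phase lubricant, such as a reference oil on new surfaces. Later sweeps are also the right choice for studying prolonged working, provided the curves have levelled off.

If only the first loading on new pins differs, try preconditioning the pins first. If sweeps agree within replicate scatter for every product, average them and count each loading once. If the drift returns with every loading, keep the first sweep and report each sweep separately.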